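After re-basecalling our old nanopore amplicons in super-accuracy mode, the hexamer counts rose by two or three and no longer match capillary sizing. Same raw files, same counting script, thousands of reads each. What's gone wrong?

My best bet is a systematic repeat error in the new basecalling model. Better overall accuracy doesn't guarantee better repeat lengths, and thousands of reads won't average out a bias. Super-accuracy mode can overcount a hexamer by this much, at least on older chemistry, though it varies between setups.

Take the same few hundred read IDs from both sets of calls, measure the distance between the unique flanks, and plot it by strand. If the repeat has grown by 12 to 18 bases, especially on one strand, suspect the model. Check that it matches your pore, kit and sampling rate, then compare other modes or versions against your capillary sizes. Include fast mode, which may agree better. If only one strand is biased, use the other once you've validated it on controls.

If the distance hasn't changed, look at the script. Counting exact motifs gives higher numbers on cleaner reads, while counting from total read length is sensitive to changed trimming. Dividing the flank-to-flank distance by six fixes both.

The old agreement could also have been two underestimates coinciding, since GC-rich repeats can run short against capillary size standards. Sanger sequencing two or three short homozygous alleles, or running a reference sample of known length, will settle that.

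Meanwhile, keep the capillary-matched calls and record the model version with them. Use one model for every sample you compare, or its bias will look like a real length difference. Only subtract an offset if controls show it's constant across your size range.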